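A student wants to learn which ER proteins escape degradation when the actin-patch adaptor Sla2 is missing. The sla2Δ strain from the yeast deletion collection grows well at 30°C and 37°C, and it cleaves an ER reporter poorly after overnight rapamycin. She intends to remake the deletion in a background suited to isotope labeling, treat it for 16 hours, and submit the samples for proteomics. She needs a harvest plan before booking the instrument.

Growth at 37°C stands out, because sla2 nulls are normally temperature sensitive.

**What does that predict?** The collection copy is probably suppressed. Expect a sick remake whose overnight proteome largely reflects death.

**What should precede booking?** She should test that inference by spotting old and fresh strains at both temperatures and measuring survival throughout treatment.

**What should she plan instead?** She should deplete degron-tagged Sla2 with 250 µM auxin for 90 minutes, confirm loss, add rapamycin, and score Atg11–Atg40 colocalization at zero and three hours. Overnight proteomics belongs in a milder mutant, such as myo5Δ.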